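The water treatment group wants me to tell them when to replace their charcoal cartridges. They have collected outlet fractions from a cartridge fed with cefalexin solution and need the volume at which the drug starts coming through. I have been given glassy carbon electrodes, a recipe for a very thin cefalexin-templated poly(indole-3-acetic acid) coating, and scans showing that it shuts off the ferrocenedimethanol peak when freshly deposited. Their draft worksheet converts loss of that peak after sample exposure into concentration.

A hurried answer could keep a spent cartridge in service, because an unresponsive sensor makes contaminated water look clean. The fresh coating blocks all the usual probes, but extraction leaves it porous and perhaps half as thick. Ferrocenedimethanol, like hexaammineruthenium, then reacts too freely to register much rebinding. I would have avoided ferricyanide on an anionic polymer, yet its continued suppression is what this readout needs.

First I'll prepare matched films with and without template, logging peaks on bare carbon, after deposition, after extraction (I₀) and after sample exposure (I). I'll extract in stirred 0.1 M NaOH for 30 minutes, since methanol or longer treatment can weaken rebinding.

My readings will use 10 mM ferricyanide in phosphate buffer, pH 7.4, with differential pulse scans from +0.55 to −0.30 V versus Ag/AgCl and 100 mV, 50 ms pulses at 20 mV/s. The crucial check is that I₀ recovers substantially but stays clearly under the bare peak. If it recovers fully, I'll suspect the probe or a damaged film.

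Next I'll rinse with a fixed volume of water, incubate in stirred, probe-free solution to a plateau, about 30 minutes, rinse the same way and read I. I'll settle the conditions using S = (I₀ − I)/I₀ and its margin over the template-free film. The probe ranking has a slim evidence base, so if ferricyanide stays fully blocked I'll compare all three through the four stages.

Then I'll calibrate both films against log concentration over 10–1000 nM, with a new film per measurement because re-extraction can make them erratic. Nearly equal slopes would warn me of nonspecific uptake. I also need blanks, spiked outlet water and checks on cefadroxil, cefaclor and ampicillin, which bind these sites too.

Only then will I plot outlet concentration against treated volume and find where it crosses their limit.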